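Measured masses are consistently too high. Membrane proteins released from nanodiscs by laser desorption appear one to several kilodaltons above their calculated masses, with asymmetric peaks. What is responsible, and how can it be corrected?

The likeliest cause is lipid that stays bound to the protein after release. Each phospholipid adds roughly 700 to 800 Da, so two to eight account for about 1.5 to 6 kDa. At the modest resolution of LILBID, these species merge into one peak with a high-mass tail and a shifted apex. Raise the laser energy stepwise, or use collisional activation if available, until the mass stops falling. Complexes may dissociate first, so take stoichiometry from gentle spectra and subunit masses from harsh ones.

Salt and retained solvent come next, and usually add less. Exchange into 50 to 100 mM ammonium acetate through two successive desalting columns, leaving out glycerol and other nonvolatile additives. Also reduce the desorption load from excess lipid by removing empty discs and aggregates through affinity purification and size exclusion.

A calibration error or an incorrect calculated mass is less likely, because neither explains the asymmetry. Still, calibrate with soluble proteins at the same settings, and check that your calculation includes tags, cofactors and modifications.

A laser energy series on one sample is the quickest test. A peak that narrows and moves down carries adducts, and shoulders spaced by one lipid mass identify them. Improvement after desalting implicates salt, while a similar percentage error in a soluble standard points to calibration. An offset that survives all this suggests a covalent addition or tightly bound lipid, which denaturing LC-MS will distinguish.

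Some lipid often remains at any usable energy. In that case, fit the peak as the protein plus a series of lipid adducts, using the same spacing across charge states. The low-mass edge is a better guide than the apex, provided you allow for instrumental width. Discs made with a single lipid make this fitting much easier. If you remake them, try dimyristoyl phosphatidylglycerol (DMPG), which tends to leave fewer adducts on the scaffold than phosphatidylcholines or dioleoyl lipids. Your protein may not shed it as readily, so compare peak widths, and confirm that activity and oligomeric state are preserved.

If you need an accurate mass, measure the protein separately under denaturing conditions. For assigning oligomers, an offset of a few kilodaltons is usually tolerable when it is small relative to one subunit.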